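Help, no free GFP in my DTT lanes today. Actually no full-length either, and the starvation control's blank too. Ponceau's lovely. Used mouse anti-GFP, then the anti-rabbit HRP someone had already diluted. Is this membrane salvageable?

Yes, almost certainly. Anti-rabbit HRP won't usefully detect a mouse primary, which explains why every lane is blank despite a good transfer. Your anti-GFP should still be bound, so there's no need to strip.

- Keep the membrane wet and wash it three times for 5 minutes in TBST.
- Add fresh anti-mouse HRP, typically at 1:5,000 to 1:10,000 in 5% milk in TBST, for an hour at room temperature. Leave out azide, which inhibits HRP.
- Wash three times for 10 minutes, add fresh ECL, and take short and long exposures.

If the bands are faint, or the membrane has sat in buffer for days, repeat the primary overnight at 4°C and then the secondary. If it's PVDF and has dried, first rewet it briefly in methanol, rinse and reblock.

If it's still blank, mix a little diluted secondary with ECL in a tube and image it. No light means the HRP or substrate is dead. If it glows, try a fresh primary aliquot alongside a known GFP-positive lysate.

Look for full-length fusion across the lanes and free GFP at about 27 kDa in the starvation control before judging the DTT samples. Today's blank tells you nothing about whether the treatment worked.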